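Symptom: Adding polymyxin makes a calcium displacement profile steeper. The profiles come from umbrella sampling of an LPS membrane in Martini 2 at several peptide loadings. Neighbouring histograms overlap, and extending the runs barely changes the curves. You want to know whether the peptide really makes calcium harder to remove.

Possible cause: The depleted headgroup region has frozen, water included. Polymyxin lets this happen with less calcium removed, which may reverse its apparent effect. Immobile windows can easily pass convergence tests.

Diagnosis: Take an equally long final segment from every window, including those without peptide. Make separate time-averaged lateral density maps for calcium, core sugars and headgroup water. From the same frames, obtain each lipid A phosphate's root mean square fluctuation about its mean position, and plot the average against calcium density. Sharp spots, particularly of water, together with fluctuations below those of the unbiased, peptide-free membrane indicate freezing. Repeat on an early segment to see when it began.

Action: Mark the affected ranges and interpret only densities at which every loading stays mobile. If none remain, or steepening accompanies freezing, report that displacement and freezing cannot be distinguished.

Limits: This restriction is an unvalidated precaution based on one membrane composition, and some ordering may be real. Test the trend's direction by applying these diagnostics to atomistic runs with and without peptide.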